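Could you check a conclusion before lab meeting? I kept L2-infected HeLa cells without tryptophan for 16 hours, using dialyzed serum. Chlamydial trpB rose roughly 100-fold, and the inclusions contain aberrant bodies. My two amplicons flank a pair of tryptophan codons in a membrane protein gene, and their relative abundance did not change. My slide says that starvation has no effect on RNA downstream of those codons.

Change it to "No polarity detected under medium-only limitation." Both your markers can appear while even ytgCR, a responsive gene, shows no downstream loss. Residual host tryptophan may keep enough tRNA charged, although that explanation is unproven.

Repeat with 120 µM indolmycin in tryptophan-free medium from 8 to 28 hours after infection, alongside replete and tryptophan-free vehicle controls. Compare 2^(Ct5′ − Ct3′) across treatments. Accept an unchanged ratio only if a known polarity readout, such as ytgD:ytgA, falls relative to controls in the same RNA. Then confirm with interferon-gamma.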